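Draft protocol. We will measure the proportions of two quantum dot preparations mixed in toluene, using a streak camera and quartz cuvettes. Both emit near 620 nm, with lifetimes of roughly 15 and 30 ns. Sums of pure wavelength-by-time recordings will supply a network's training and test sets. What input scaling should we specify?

Comments. Both sets assume perfect additivity, and checks with one blind spot will agree despite an error. In mouse gene targeting, blots and sequencing both overlook a retained normal copy, because the other chromosome masks it from each.

Your test sums would likewise conceal departures in real mixtures. With dyes, whole-matrix scaling can badly bias fractions, probably by letting the network learn fragile spectral differences. I suspect that dots could be misquantified too, in either direction.

1. Sum concentration-corrected references before scaling.
2. Drop dim channels with one fixed mask.
3. Scale each remaining decay to the same peak height, in real samples too.
4. Compare against whole-matrix scaling on known real mixtures, and adopt whichever recovers them better.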